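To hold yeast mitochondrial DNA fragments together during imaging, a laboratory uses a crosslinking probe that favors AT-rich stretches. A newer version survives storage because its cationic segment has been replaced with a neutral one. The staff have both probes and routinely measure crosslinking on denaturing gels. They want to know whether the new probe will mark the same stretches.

In a simple first-order model, the crosslinked fraction is f = 1 − exp(−kE), where k is the site's rate constant and E is exposure. Measure f as crosslinked intensity over crosslinked plus uncrosslinked intensity. At low exposure, f approximates kE, so E cancels between sites treated with the same probe.

Define the original preference as R = k(AT)/k(GC). Suppose the cationic segment speeds AT reaction by a factor a through attraction and slows GC reaction by a factor b through clashes. Removing it gives R′ = R/(ab). Whenever ab exceeds R, the preference reverses, even with unchanged reactive groups. An AT duplex alone cannot reveal this.

Therefore, run both probes on single-site duplexes carrying single and double GC substitutions at central, reacting and flanking positions. Match the buffers and keep each probe's best substrate unsaturated. Map the adducts by cleavage and check their added mass. Switch probes only if rankings, rejected sites and reacting bases agree. Reversal is sparsely documented, so measure R′ before believing either outcome.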